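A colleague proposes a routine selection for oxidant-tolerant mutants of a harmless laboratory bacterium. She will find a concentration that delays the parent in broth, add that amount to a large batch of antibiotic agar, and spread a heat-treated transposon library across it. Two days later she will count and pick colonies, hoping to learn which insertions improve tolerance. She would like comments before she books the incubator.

Set the oxidant dose on the selection agar itself before pouring the large batch. The broth experiment should supply only the top of a dilution series.

The reason is that broth can badly overstate what plated cells will tolerate. A heat-shocked *Bacillus subtilis* DB430 ΔlipA library forms no colonies within 40 hours on LB-kanamycin agar at one fifth of the diamide dose that only delays the unshocked parent in liquid. Its usable range is also narrow, with half the working dose admitting poorly tolerant satellites and double giving nothing. The ratio for her system is unknown, and copying the broth value could cost her the whole round.

I would amend the plan as follows.

1. Prepare fresh antibiotic plates in twofold steps from the broth dose down to about one thirtieth of it, and include a plate without oxidant.
2. Spread the actual library after the actual heat treatment, at the volume and density intended for the screen. An untreated parent would leave out conditions that may matter.
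3. Examine the plates at 16, 24 and 40 hours, so that late background growth is seen.
4. Extend the series upward if everything overgrows, or downward if only the control grows. Test between neighbouring doses if one is overgrown and the next is empty. If the control fails too, repair viability before judging any dose.
5. Run the full screen at the dose that yields sparse, discrete colonies.
6. Count the library on ordinary antibiotic plates. Resistant colony-forming units per mL × mL per plate × number of plates gives the number of cells screened.
7. Retest every pick against the parent in broth, then rebuild the hits as clean deletions and test them under the exposure she cares about.

She should book the incubator for the pilot now and pour the main batch once it has given her a dose.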